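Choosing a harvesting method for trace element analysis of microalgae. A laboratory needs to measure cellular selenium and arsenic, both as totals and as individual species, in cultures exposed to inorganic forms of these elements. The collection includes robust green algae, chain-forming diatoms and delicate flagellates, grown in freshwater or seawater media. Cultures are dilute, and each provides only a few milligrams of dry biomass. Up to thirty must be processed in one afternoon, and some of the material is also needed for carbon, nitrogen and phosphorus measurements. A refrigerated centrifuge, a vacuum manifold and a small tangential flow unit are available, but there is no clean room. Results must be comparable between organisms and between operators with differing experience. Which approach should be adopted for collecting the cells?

Adopt gentle vacuum filtration onto polycarbonate membranes, provided it passes the washing check below. It handles dilute cultures quickly, retains little medium, gives low blanks and depends less on operator skill than decanting tiny pellets.

1. Soak membranes and plastic funnels in dilute HCl, rinse with ultrapure water and keep them covered. A laminar flow hood or simple plastic enclosure is adequate.

2. Mix each culture, take a cell count and filter measured volumes onto separate 47 mm membranes for totals and speciation. Pores of 2 µm suit most species, with 0.8 µm for the smallest. Keep the vacuum below about 15 kPa, or 5 kPa for flagellates, and stop adding culture before the filter clogs.

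3. Without letting the cells dry, rinse three times with 5 mL of cold isotonic wash, using a fixed contact time. Pure water can burst marine cells. Include phosphate to help displace adsorbed arsenate and selenite, which otherwise count as intracellular, but omit it for phosphorus samples. For marine strains, start with 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate at pH 7.5. Adjust and validate this for freshwater or fragile cells and for arsenic.

4. Freeze speciation filters immediately in liquid nitrogen and store at −80 °C. Digest those for totals in closed vessels with nitric acid and peroxide. Use collision or reaction cell ICP-MS, since residual chloride interferes.

5. Collect separate aliquots for carbon, nitrogen and phosphorus on glass fiber filters precombusted at 450 °C for four hours, as polycarbonate contains carbon. Normalize to carbon or biovolume, because salt distorts such small dry weights.

6. Take dosed, cell-free medium through the procedure as a blank, and have every operator process one shared culture.

With six positions, allow three to four hours for two people. Beforehand, test the most fragile flagellate at two vacuum levels, since lower contents per cell at the stronger vacuum indicate leakage.

Check the washing too. Samples on glass fiber can retain selenite despite phosphate rinses, and polycarbonate may not avoid this. For each cell type, compare extracts of filtered cells with cells washed three times by centrifugation, looking for equally low selenite without loss of organic species.

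For strains that leak, clog or retain extra selenite on filters, centrifuge at about 1,000 × g for five to ten minutes, count the cells left in the supernatant and cross-check against filtration. Reserve tangential flow for cultures of many liters, as its hold-up losses and cleaning time are too great here.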